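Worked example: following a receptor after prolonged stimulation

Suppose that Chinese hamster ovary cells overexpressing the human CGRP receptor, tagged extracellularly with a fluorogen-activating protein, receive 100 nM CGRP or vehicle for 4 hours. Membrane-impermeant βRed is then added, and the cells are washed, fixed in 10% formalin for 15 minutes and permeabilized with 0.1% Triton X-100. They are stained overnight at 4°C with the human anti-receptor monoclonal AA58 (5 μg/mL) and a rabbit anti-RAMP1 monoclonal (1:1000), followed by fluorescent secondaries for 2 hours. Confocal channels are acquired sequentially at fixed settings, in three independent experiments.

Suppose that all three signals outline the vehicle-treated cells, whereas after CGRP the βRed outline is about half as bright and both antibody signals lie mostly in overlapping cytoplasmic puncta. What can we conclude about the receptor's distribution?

Let's imagine we called this internalization and were wrong. Where could the error have entered? Vehicle cells don't establish what each probe binds, so we might be watching hamster components. To fool us, though, two different antibodies would need to recognize material that moves from the cell edge into the same puncta after CGRP, while an unrelated fluorogen independently loses its surface signal. βRed is nearly dark until bound to its tag, and the receptor is overexpressed, so that coincidence is very unlikely. Untransfected cells would measure the background, but our reading doesn't hinge on them.

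Could we have manufactured the overlap or the puncta? Sequential acquisition limits bleed-through, and human and rabbit primaries are readily distinguished by their secondaries. Triton might extract some surface receptor, but identically processed vehicle cells keep their outlines, and βRed labelling happened before fixation.

So we conclude that four hours of CGRP shifts much of the receptor from the surface into intracellular compartments, with RAMP1 accompanying it. Roughly half the surface signal remains, and this is compatible with dominant puncta, since vesicles concentrate fluorescence. We would need compartment markers or a washout to say whether that internal pool is recycling or headed for degradation.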